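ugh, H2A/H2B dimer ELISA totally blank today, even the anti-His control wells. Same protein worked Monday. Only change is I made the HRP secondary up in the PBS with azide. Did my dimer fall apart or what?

Your dimer is probably fine. Azide inhibits HRP, which would blank the anti-His wells too, and a dissociated dimer would still have its His tag.

Make fresh secondary from the stock in azide-free PBS with your usual blocker, and keep azide out of the washes. To confirm, add a few microliters of the old and fresh dilutions to separate 100 µL portions of TMB. The fresh one should turn blue quickly, while the old stays pale. If neither develops, try new TMB, then another vial of conjugate.

If today's plate is still wet and hasn't had acid stop, you may be able to rescue it by washing well and adding fresh secondary. Run a new plate for any numbers you need.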